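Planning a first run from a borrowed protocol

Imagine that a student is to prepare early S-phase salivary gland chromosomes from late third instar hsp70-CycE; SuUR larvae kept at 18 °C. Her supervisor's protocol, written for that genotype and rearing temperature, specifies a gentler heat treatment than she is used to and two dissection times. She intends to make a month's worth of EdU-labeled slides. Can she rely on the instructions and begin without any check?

She can rely on the gentler treatment, 30 minutes at 35 °C, but should confirm the timing in her first batch. In this genotype, that pulse yields clusters of very early nuclei in each gland after 70 minutes, and replication in all nuclei after 90. The familiar 37 °C shock spreads entry out, delaying full labeling to approximately two or three hours. Her conditions are the ones in which this holds, so she has no need to compare temperatures again.

The confirmation costs little. She selects larvae that will soon pupate and sets some aside unshocked. The rest receive the pulse and recover at room temperature until dissection at 70 or 90 minutes. All glands spend 7–10 minutes in 4 µM EdU before immediate fixation.

She should see early patterns at the first time, complete labeling at the second, and incomplete labeling in the controls. Patterns matter because a count of positive nuclei cannot demonstrate synchrony. Once that batch confirms the schedule, she should make the month's slides at 35 °C.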